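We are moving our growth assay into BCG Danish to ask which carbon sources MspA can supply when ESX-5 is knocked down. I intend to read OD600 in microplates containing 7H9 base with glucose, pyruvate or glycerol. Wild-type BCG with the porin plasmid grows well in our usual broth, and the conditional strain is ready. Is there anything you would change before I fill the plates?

Yes, prepare the base from separate ingredients and add neither zinc nor copper. Otherwise, a usable carbon source could score as negative. Each metal at its 7H9 level can inhibit a porin-carrying ESX-5 knockdown, so eliminating just copper fails. The normal iron is tolerated.

Your healthy wild type cannot exclude this problem. Instead, compare the unrepressed conditional strain with and without MspA, since sensitivity can appear before repression. This is established only for one M. tuberculosis strain on glycerol, so include wells restoring each metal individually to check BCG.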